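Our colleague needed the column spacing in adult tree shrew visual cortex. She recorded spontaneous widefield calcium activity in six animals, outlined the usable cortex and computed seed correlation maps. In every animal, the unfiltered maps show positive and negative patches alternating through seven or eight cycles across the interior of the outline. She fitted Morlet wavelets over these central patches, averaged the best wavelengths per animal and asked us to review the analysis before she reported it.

Her analysis is sound. Wavelet estimates become suspect when a map is broadly correlated and lacks repeating patches, because the fit can then respond to the edges of the outline and return a believable spacing. Such estimates need testing against a uniform map passed through the same outline. Her maps, however, show seven or eight cycles well inside the boundary before any filtering, so real periodicity drives the fit and that control would add little. She should report the mean spacing and its confidence interval across animals as usual.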